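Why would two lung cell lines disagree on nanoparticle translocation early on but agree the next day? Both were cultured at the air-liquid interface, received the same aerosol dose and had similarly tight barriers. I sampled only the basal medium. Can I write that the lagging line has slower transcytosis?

Not yet, because your measurement includes the time spent reaching the cells. Cultures in air maintain a liquid film, and one line's can be several times deeper than another's. Particles in the deeper film start more dilute and have farther to go, so they may simply arrive late.

Repeat with around ten additional inserts per line. At the moment you would expose them, withdraw the film without adding anything. Ten times its volume in µL, divided by the area in cm², gives its depth in µm. Films below roughly 10 µm need confocal imaging or a stated upper bound. Add the depth of deposited aerosol liquid, then divide ten times the dose in ng/cm² by this total to get µg/mL.

From exposed inserts, keep two apical rinses apart from the cells and basal medium at both times. Does the lagging line have the deeper film and more particles still in it? If so, vary the depth, verify barrier integrity and see whether the delay follows. You need that test because the evidence for causation is limited and there is no validated correction factor.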